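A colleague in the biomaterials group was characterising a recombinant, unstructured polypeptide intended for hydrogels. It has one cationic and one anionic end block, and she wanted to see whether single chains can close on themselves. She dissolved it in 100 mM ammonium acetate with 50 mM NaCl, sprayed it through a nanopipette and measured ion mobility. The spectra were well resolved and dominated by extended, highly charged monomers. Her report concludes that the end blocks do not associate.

The conclusion does not yet follow, because the solution could have switched off the association. Ionic strength is I = ½Σcᵢzᵢ², summed over the concentration and charge of each ion. Hers was 150 mM, two thirds of it from the volatile buffer. That can screen the end blocks enough to open the chains, which then spray as extended ions with high charge. Sodium adducts would not restore compactness.

She should repeat the measurement near 20 mM ammonium acetate without NaCl, then raise the concentration stepwise, leaving emitter size and gentle source settings unchanged. For each replicate, she should combine every charge state's unit-area cross section distribution in proportion to its intensity. A compact fraction that grows as salt falls would support electrostatic closure.

This behaviour is not established for designed polypeptides, so an independent check is worthwhile. Diffusion measured by NMR should slow with added salt if single chains expand. Her revised report should state the buffer and describe relative populations, since sprayed ions are not exact copies of dissolved chains.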